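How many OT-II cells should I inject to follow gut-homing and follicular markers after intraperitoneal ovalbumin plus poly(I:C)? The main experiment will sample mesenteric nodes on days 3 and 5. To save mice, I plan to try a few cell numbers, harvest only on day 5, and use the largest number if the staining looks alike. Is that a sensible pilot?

Add a day 3 harvest, because that is when cell number distorts the answer. At that point, recipients of 50,000 or 200,000 cells have a larger α4β7+ share among mesenteric node donor cells than recipients of 5,000. By day 5 they look alike, so your pilot would approve a dose that exaggerates early gut homing. You might expect crowding around dendritic cells to suppress α4β7, but the shift is upward, for reasons that remain unknown.

Immunize all three dose groups identically. Compare nodes, since the lowest dose leaves too few cells in early blood to phenotype. For each marker and day, subtract the percentage at 5,000 from the percentage at each larger dose, and attach a confidence interval. Expect the α4β7 difference to start positive and approach zero. CXCR5+ frequency and relative egress should show no detectable dose effect.

Then take the lowest number that yields enough events. This pattern rests on a single receptor and regimen, so rerun the pilot if you change either.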